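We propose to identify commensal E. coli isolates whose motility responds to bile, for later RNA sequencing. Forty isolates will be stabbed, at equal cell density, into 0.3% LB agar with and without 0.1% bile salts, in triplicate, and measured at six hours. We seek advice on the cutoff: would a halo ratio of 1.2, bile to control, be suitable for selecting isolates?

Review. Uneven inocula are the customary objection to such screens, and matching densities answers it. My concern is that the stimulus is built into the detector. Anything that makes a detector respond more or less readily will pass for a change in its subject. In neurons, for example, sucrose applied to release vesicles can also raise the recording resistance, making their recovery look poorer.

Your detector is the gel, and the two halves of each ratio come from different gels. Unresponsive isolates could clear the cutoff and consume the sequencing budget, while inhibited ones could look neutral.

Even 0.1% bile salts can soften 0.3% agar, probably widening halos by lowering resistance. Evidence is sparse and the magnitude unknown, so no cutoff can yet be defended. Please test bile gels containing 3.0 to 4.5 g agar per litre, and match the control by bead sinking, never by halo size. Set the cutoff from replicate variation on those plates. Pre-exposure with bile-free plates would avoid softening but could discard isolates whose response is short-lived. Before sequencing, confirm candidates by filming them in broth with and without bile.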